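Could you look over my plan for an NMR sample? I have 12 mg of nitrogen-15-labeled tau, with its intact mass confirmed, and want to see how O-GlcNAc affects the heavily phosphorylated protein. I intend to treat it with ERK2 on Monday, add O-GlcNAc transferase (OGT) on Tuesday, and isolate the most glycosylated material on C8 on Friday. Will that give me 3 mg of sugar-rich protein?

Move ERK2 to the end, or Friday's column is unlikely to enrich anything. C8 resolves sugar-rich tau usefully only before phosphorylation, probably because mixed phosphoforms blur a small difference in retention. Your order buys roughly 40% more glycosylation in the tube but forfeits that selection. ERK2 adds nearly the same amount of phosphate either way.

1. React 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at 31°C and pH 7.6 for three days.
2. Heat for 15 minutes at 75°C, spin, and fractionate on C8 with 20–40% acetonitrile in 0.1% TFA over 25 minutes.
3. Measure each fraction by MALDI-TOF, subtract your labeled starting mass, and divide by 203 Da. Reserve those with the most sugars.
4. Lyophilize the remainder, desalt into ammonium bicarbonate, lyophilize again, and repeat steps 1–3.
5. Desalt the combined reserves and phosphorylate at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Heat, spin, desalt and keep everything.

Expect around 4 mg of a mixture averaging roughly two sugars per molecule.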